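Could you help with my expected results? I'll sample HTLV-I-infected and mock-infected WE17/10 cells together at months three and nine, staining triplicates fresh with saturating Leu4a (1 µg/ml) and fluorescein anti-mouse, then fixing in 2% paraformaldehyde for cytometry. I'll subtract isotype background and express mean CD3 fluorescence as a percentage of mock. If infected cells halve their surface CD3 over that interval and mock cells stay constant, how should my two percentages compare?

My first thought is that staining could drift over six months, through a new secondary antibody lot or changed cytometer settings. But infected and mock cells are stained together, so a 30% fall in brightness affects both and cancels in the ratio. Mimicking a halving would require a twofold change affecting only one population, which is unlikely with the same handling.

Could antibody run out? At 1 µg/ml, an assumed 100 µl contains roughly 400 billion IgG molecules. Half a million cells with roughly 50,000 sites each offer 25 billion sites, leaving more than a tenfold excess. That agrees with the stated saturation, so signal should track surface CD3. With ordinary cold staining and prompt fixation, internalisation should be minor, and isotype subtraction removes the background that would otherwise compress the difference, provided the infected cells remain measurably above it.

I therefore expect the month-nine percentage to be about half the month-three percentage. For example, 80% of mock would become about 40%, while 100% would become about 50%. The starting value depends on how much CD3 has already been lost by month three, and your design should report the subsequent halving faithfully.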